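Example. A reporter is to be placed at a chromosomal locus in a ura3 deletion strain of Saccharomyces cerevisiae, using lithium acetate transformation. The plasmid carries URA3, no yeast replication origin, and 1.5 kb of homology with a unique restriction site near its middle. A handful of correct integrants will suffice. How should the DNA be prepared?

The choice is whether to create free ends before delivery. That is a bad bargain wherever ends cost more in survival than they return in recombination. This probably explains why, in electroporated human fibrosarcoma cells, pre-cut donor gives about threefold fewer colonies than circles cleaved after entry, and fails to give targeted clones.

Here, however, the host is budding yeast, for which the balance is long established. A break within the homology greatly increases integration after lithium acetate transformation and directs the plasmid to the matching locus. Any loss during uptake is already included in that gain.

Digest about a microgram of plasmid at the unique site, and transform with the usual carrier DNA and polyethylene glycol. Select on medium lacking uracil, restreak several colonies, and confirm the two junctions by PCR.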